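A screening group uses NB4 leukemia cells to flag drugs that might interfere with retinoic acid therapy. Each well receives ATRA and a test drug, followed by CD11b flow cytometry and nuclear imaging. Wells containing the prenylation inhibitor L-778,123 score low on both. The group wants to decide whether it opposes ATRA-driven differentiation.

Treat surface signal as roughly the amount of CD11b made multiplied by the fraction delivered. A low product cannot tell you which factor fell, and delivery relies on prenylated proteins. Nuclear shape likewise depends on machinery beyond gene induction. In HL60, sustained L-778,123 suppresses both readouts even as differentiation advances.

It follows that induction needs its own measurement. Assay ITGAM, ITGB2 and JAML mRNAs in untreated, drug-only, ATRA-vehicle and combination wells. With a verified reference, define ΔCt as target Ct minus reference Ct, so that fold induction is 2^(untreated ΔCt − sample ΔCt). An ATRA-like rise well beyond untreated and drug-only values indicates an active program. Flag a block only if viable cells fail to induce the panel.

It also follows that removing the drug should let function emerge. Wash duplicate ATRA and combination wells at 24 hours, restoring ATRA to both if the control needs it, then assay surface CD11b and respiratory burst at the endpoint. HL60 cells gain both without gaining lobes. The trafficking account is inferred, and these controls must establish whether NB4 behaves similarly.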